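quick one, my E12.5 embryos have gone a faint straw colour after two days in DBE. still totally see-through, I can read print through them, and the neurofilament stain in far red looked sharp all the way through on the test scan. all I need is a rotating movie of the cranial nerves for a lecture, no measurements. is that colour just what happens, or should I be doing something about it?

That colour is normal, and you needn't do anything about it. Solvent-cleared tissue commonly turns straw or pale amber, which mainly affects blue and green light, so your far-red signal should be fine.

Go ahead with the full scan using your test settings. Until then, keep the embryos in the dark at room temperature, in tightly closed tubes filled to the top with DBE, since air encourages oxidation and further browning.

For the movie, take in the whole head with a little margin and use z steps of about half the optical section thickness, so the nerves stay smooth when seen side on. If the left and right nerves overlap confusingly, crop the rendering to one half. A full turn of 360 frames at 24 per second gives a comfortable 15 second loop.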